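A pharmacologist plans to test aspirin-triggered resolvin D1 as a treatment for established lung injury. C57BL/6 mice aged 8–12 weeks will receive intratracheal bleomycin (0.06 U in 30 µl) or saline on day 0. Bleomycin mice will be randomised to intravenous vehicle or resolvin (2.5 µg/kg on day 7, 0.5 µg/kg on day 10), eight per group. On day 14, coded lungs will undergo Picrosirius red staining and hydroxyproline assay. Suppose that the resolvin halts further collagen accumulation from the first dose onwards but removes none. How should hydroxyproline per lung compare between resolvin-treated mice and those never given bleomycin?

Let's sketch collagen per lung against time. The saline line stays essentially flat, while the bleomycin line climbs through day 14. Under our supposition, the resolvin line follows the bleomycin line until day 7 and then runs horizontally. So everything depends on how high it has climbed by the first dose.

We might worry that day 7 is too early, so that we are really preventing disease and treated lungs will look normal. For that to happen, the first week would have to pass with almost no extra collagen. But 0.06 U is roughly 2.5–3 U/kg, a solid fibrogenic dose. Epithelial injury begins within the first days, and by day 7 there is marked inflammation and leak, with activated fibroblasts already making matrix. Hydroxyproline also counts newly made collagen, whether or not it has matured into scar. We are therefore treating established injury with early fibrosis, although much of the deposition is still to come.

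Next, could we miss that early increment? As a rough estimate, day 7 lungs might hold 10–40% more hydroxyproline than saline lungs, against perhaps 50–100% more at day 14 without treatment. With eight mice per group, a gap at the low end could miss significance, but that would not mean collagen had been cleared. Measuring per lung helps, because oedema and infiltrating cells cannot dilute the result as they would per milligram of tissue.

We should therefore expect hydroxyproline in resolvin-treated mice to remain above that of mice never given bleomycin, at about the day 7 level, and below that of bleomycin mice given vehicle. The remaining excess is the collagen laid down before treatment. The design suits that comparison, and we would need an extra group harvested on day 7 only if we wanted to distinguish arrest directly from slowing or partial reversal.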